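Neuroscientists naturally assume that three weeks is a safe wait after injecting a calcium indicator gene. Yet mouse cerebellar interneurons expressing the indicator D3cpv can degenerate within two, while Purkinje cells under another expression system last far longer. Nobody knows why they die, but tolerance in one preparation evidently cannot vouch for another.

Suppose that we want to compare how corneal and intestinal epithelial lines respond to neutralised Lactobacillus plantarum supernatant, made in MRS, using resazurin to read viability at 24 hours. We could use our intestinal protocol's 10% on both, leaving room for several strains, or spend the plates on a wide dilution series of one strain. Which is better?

That 10% is a convention inherited from other cells, like the three-week wait, and it could destroy what we hope to observe. If broth harms the corneal line, we would wrongly report selective bacterial toxicity. Here, though, the thing to adjust is concentration.

For these lines this is only a suspicion. However, MRS alone can halve the viability signal of bronchial BEAS-2B cells near 3%, a tenth of the level for H69 bile duct cells. So take the series. Run pH-matched broth alongside, from 4% down to 0.0625%, extending towards 40% for a tolerant line. Since a badly injured control corrects nothing, compare the lines only where broth leaves both about 90% viable.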